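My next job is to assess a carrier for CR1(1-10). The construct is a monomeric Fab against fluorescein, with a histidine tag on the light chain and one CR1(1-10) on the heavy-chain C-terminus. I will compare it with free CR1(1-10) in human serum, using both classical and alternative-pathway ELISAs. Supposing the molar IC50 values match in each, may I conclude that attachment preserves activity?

I am about to judge a fusion by its domain count. That becomes unreliable when joined domains can seize neighbouring targets together. Antibodies with two CR1(1-10) units reach about 6 to 12 times the monomer's alternative-pathway potency, probably by spanning clustered C3b, while their classical potency only doubles. For them, each pathway needs its own expectation.

Spanning of that kind needs a second unit on the same molecule. Mine has just one, the Fab doesn't pair up, and its antigen is absent from the wells. There is no partner to supply a bonus that could conceal damage.

So one unit should behave like one unit in both assays. I will run the usual same-plate titrations and expect ratios near one. Matching curves would mean that attachment preserves activity, within the precision of the assays.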